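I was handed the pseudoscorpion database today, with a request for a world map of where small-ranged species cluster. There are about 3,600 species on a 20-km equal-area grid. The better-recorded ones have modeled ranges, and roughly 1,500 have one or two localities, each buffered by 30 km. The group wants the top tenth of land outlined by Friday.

What would 1/A do here? One buffer covers 2,827 km², so a single-record species would count 35 times as much as one spanning 100,000 km², although its true range could be just as large. I would be mapping where people have sifted litter. Flooring A at two buffers still leaves a ratio of 18, so I need damping on a much larger scale.

I'll keep every species and sum 1/(A + c) per cell, starting at c = 60,000 km². That cuts the ratio to 2.5.

The value hasn't been validated against true ranges, and my cave species may really be tiny endemics. I'll therefore also map 0, 5,000, 15,000, 30,000 and 120,000. Just doubling a small constant could give me the same artifacts twice. I want the smallest c that mostly clears the buffer-sized specks while sparing well-documented karst centers. Going too high just approaches species richness.

Then I'll outline the top tenth, flag centers that depend on c, and compare against smoothed record density, since some bias will survive.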